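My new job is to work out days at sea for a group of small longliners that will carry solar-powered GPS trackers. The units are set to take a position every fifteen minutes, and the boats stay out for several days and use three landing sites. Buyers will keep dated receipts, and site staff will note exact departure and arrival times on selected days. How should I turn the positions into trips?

I could simply circle each landing site, but a visit with no fix inside the circle would vanish and weld two trips together. That is a known problem in half-hourly North Pacific pollock tracking, where about an eighth of trips can lack a port record at one end. I can't assume that figure for solar trackers.

So I'll score the circles against the staff's times, as receipt dates are too crude. If almost every visit is detected and durations are within thirty minutes, two scheduled fixes, after allowing for the run to the dock, the circles stay.

If they fail, I'll compare fix spacing at the bad visits with the good ones. Errors amid punctual fixes call for better circles, or faster logging for quick stops. Errors amid long silences call for rules combining distance, speed and gap length, tuned to each site. I'll then fill missing destinations from receipts with plausible dates and speeds, and add dock travel time. I'll total days at sea once the trips pass that same comparison.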